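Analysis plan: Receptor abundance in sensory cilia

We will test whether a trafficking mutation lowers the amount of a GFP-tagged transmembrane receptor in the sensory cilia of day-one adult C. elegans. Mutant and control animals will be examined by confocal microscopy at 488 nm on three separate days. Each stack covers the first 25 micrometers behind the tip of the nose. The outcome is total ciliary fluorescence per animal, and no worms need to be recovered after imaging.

The natural first choice is to image anesthetized live worms and subtract local background, and we will do exactly that. It would fall short if autofluorescent intestinal granules overlapped the receptor. For a membrane-anchored reporter in that position, brief fixation in 95°C water can remove most of the interference. Our stacks, however, end well in front of the intestine, which begins behind the pharynx. They contain no gut granules, so heating would offer no benefit and would add a treatment needing its own validation.

Animals will be mounted on agar pads in 3 mM levamisole. Both genotypes will be imaged in every session, with the same laser power, gain and slice spacing, chosen to avoid saturation. Untagged animals will establish the native signal at the nose.

An analyst blind to genotype will outline the cilia on summed projections and calculate integrated intensity − (outlined area × mean adjacent background). Each worm will contribute one value. We will estimate the genotype difference with a linear model that includes imaging day, and report its 95% confidence interval.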